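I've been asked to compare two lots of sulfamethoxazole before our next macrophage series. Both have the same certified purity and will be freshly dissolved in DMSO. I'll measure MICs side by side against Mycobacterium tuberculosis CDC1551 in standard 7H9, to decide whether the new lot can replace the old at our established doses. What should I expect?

This tests a drug away from the host's signals, and effects that need a partner shrink when the partner is absent. In HeLa cells, endosomal sensing of RNA hardly kills until a second sensor stops translation. Here the partner is vitamin B12, missing from 7H9. It represses MetE, the methionine synthase on which MetH-defective CDC1551 relies, trapping folate and heightening sulfonamide sensitivity.

So both MICs may well understate intracellular potency. But I'm only asking whether two bottles contain equally active amounts of one molecule. The medium affects them identically, and no dose will be derived from these values. I'll use standard 7H9 with replicate dilution series and growth controls, expecting agreement within one twofold step.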